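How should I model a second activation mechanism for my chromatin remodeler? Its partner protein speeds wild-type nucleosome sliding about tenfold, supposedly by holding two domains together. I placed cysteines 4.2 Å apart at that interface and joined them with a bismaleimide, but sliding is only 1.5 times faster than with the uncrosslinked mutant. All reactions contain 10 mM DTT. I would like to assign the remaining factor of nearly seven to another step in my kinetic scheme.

Hold off on adding that step, because the factor of seven depends on your uncrosslinked mutant being unlocked. With cysteines that close, expect much of it to be held shut by a spontaneous disulfide, even in 10 mM DTT.

Suppose a fraction f is shut already, both bridges activate by a factor A, and activities add. You would observe A/[fA + (1 − f)], which can never exceed 1/f. With A = 10 and f near 0.63, you get 1.5. Closure could thus explain the partner's entire effect. For a quick clue, see whether your uncrosslinked mutant outruns wild type without the partner.

Then rebuild the baseline. Make a fresh reference by fully reducing the mutant, removing reductant and immediately crosslinking. Run it beside untreated mutant and wild type with fresh DTT at 0, 10, 25, 50, 100 and 150 mM, sampling early enough to catch initial rates. DTT does not cleave the bismaleimide bridge. A selective drop in the untreated mutant therefore supports a disulfide, while a shared drop suggests that DTT is hurting the assay.

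Take the smallest dose and incubation time at which untreated activity, relative to crosslinked, settles at its floor. A first guess is 30–60 minutes in 100 mM DTT at pH 8 and room temperature. Hold both proteins at the chosen concentration during sliding, or the bond may close again. If sliding fails there, use a matched single-cysteine variant as your baseline.

Confirm the chemistry by acid-quenching protein from the assay conditions, alkylating it in denaturant and examining it by mass spectrometry. This matters because the support for DTT-resistant locking is limited to one helicase and is largely inferential. Your bond might open easily or need well over 50 mM.

Now recalculate the activation and remeasure the partner's effect in the same buffer. Consider another mechanism only if a gap remains.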